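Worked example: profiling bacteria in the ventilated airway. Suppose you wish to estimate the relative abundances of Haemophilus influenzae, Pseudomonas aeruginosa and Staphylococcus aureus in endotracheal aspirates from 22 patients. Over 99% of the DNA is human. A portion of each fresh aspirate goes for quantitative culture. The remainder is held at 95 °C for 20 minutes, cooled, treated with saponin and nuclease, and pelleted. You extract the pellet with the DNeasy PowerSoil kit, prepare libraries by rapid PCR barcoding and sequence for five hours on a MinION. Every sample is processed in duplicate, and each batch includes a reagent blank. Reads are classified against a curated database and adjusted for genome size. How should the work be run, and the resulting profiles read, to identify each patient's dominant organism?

Let's ask why host depletion works. Saponin opens cholesterol-rich human membranes, while intact bacterial envelopes shield their DNA from nuclease. In fresh samples, saponin should cause only modest losses of these three species.

But we have first held ours at 95 °C for 20 minutes. That disrupts bacterial membranes, so DNA can leak out and nuclease can get in. We should expect heavy losses from Haemophilus and Pseudomonas. Thick-walled Staphylococcus will probably retain more, though not reliably. Even a tenfold difference in recovery would turn 80% Pseudomonas and 20% Staphylococcus into about 29% and 71%. Duplicates would share this bias, blanks would stay clean, and genome-size adjustment would not correct it.

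As written, then, we cannot identify the dominant organism from these profiles. They will probably overstate S. aureus and underrepresent or miss the Gram-negatives. We should treat fresh, unheated aspirate with saponin and nuclease under suitable containment, stop the nuclease, wash the pellet, and only then heat if required. We can verify recovery with a spiked three-species mixture and compare profiles with quantitative culture. If heating must come first, we should omit depletion and use species-specific qPCR or much deeper sequencing. For samples already processed, we should rely on culture.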